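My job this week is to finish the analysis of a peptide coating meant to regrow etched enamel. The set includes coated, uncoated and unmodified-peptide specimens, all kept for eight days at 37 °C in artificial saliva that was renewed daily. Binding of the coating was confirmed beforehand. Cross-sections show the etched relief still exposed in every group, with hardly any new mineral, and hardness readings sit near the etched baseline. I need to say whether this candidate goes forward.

Is there any reason to distrust this negative? The one I would worry about arises when enamel is incubated in a strongly supersaturated calcium phosphate buffer. Mineral then probably precipitates of its own accord, leaving disordered deposits on every group and concealing what a working coating could do.

These specimens, however, spent eight days in regularly renewed artificial saliva. That is a slow-depositing medium, and the time was long enough for directed growth to appear. The exposed relief agrees, since there is no deposit under which an effect could hide. Nor is there a thin ordered layer on the coated specimens that would justify waiting longer. I can read the comparison as it stands.

I will calculate each specimen's hardness recovery as (treated − etched)/(sound − etched), averaging its indents first. Then I will report the differences between the coated group and both controls, with confidence intervals and representative cross-sections. Provided those intervals exclude a useful gain, I will conclude that the coating did not repair enamel under these conditions and recommend setting it aside.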